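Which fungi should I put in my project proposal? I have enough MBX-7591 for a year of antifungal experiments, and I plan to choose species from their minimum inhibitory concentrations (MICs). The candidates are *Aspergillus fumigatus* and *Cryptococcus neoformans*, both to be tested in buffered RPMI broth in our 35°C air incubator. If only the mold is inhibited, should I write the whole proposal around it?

**Best answer:** Don't choose yet. In broth, MBX-7591 barely affects *C. neoformans* in air but inhibits it in 5% CO2, at roughly 2 µg/mL. Against *A. fumigatus*, the atmosphere makes no difference.

Inoculate two identical dilution plates from one yeast suspension. Incubate one in air and one in 5% CO2 for 72 hours at 35°C, each with drug-free controls. Give both MICs in your proposal, since it is unsettled which predicts treatment success. Include the yeast if either plate shows useful potency.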